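## Keep IL-1β in the steroid challenge

In cultured lung cancer epithelial cells, overnight IL-1β lowers steroid-driven nuclear glucocorticoid receptor (GR) by about 30% when the cytokine stays present during the steroid challenge. Pretreat and then switch to steroid alone, and expect no clear drop, so an active cytokine looks inactive. Adding IL-1β only alongside the steroid also gives no clear drop. Pretreat, and keep the cytokine in.

Detectable inhibition needs both prior and continued exposure. The molecular reason is unknown, and a small deficit may remain after washout.

## Set up the experiment

Pretreat with 5 ng/mL IL-1β for 16 hours, then challenge for one hour with 10 nM dexamethasone plus 5 ng/mL IL-1β. Include steroid-only, vehicle and cytokine-only controls, all with identical medium changes. Before borrowing an effect size from another protocol, confirm that its medium matches yours in both phases.

Measure GR by immunofluorescence, and express each arm as 100 × its nuclear intensity / steroid-only nuclear intensity. Expect about 70 with continuous exposure. Measure cytoplasmic and total GR too. IL-1β alone lowers receptor levels, so a weaker nuclear signal may reflect less receptor as well as impaired transport.

Fractionation with immunoblotting and cytokine titration are workable ways to confirm a result. IL-1 receptor antagonist at 1 µg/mL prevents the inhibition when present from the start of pretreatment through the challenge.

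## How far it holds

This schedule dependence holds for nuclear GR in A549 cells at these doses and times. Check before relying on it with other cells, other cytokines, longer pretreatments or gene expression. IL-18, for example, gives no clear inhibition even with sustained exposure.

Test functional resistance with several genes over a time course, since FKBP51 mRNA peaks about five hours into the challenge. At this steroid dose, continuous IL-1β reduces induction of FKBP51, TTP and IRF8 but largely spares GILZ and DUSP1.

Washout is still the right design when you are asking whether inhibition outlasts the cytokine. For that question, include a continuous-exposure arm, and try varying the interval between washout and challenge.

If you need to trust a washout design in another system, run steroid-only, pretreatment-only and continuous-exposure arms together, and compare the last two directly with a confidence interval. Stronger inhibition with continuous exposure means the cytokine should stay in, similar inhibition means the effect survives washout, and none in either calls for verifying cytokine activity and dose.

By default, pretreat overnight and add IL-1β again, at the same concentration, with the steroid.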